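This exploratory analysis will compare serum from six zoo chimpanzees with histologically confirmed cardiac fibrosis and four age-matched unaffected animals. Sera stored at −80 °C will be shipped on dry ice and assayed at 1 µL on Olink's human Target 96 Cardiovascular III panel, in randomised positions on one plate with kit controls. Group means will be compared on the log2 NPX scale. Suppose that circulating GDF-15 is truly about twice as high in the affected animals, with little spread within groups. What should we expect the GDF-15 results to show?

GDF-15 should read about 1 NPX unit higher in the affected animals, since one unit represents a doubling. With little spread, the six affected and four unaffected animals should separate clearly.

The antibodies were raised against human GDF-15, so the difference could be hidden if either failed to bind the chimpanzee protein. That is unlikely, because chimpanzee proteins are typically about 99% identical to ours, leaving most epitopes intact. Slightly weaker binding would lower both groups by a similar factor and preserve the gap on a log scale. We therefore expect a detectable difference of roughly 1 NPX and will report it as an approximately twofold relative increase associated with fibrosis.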